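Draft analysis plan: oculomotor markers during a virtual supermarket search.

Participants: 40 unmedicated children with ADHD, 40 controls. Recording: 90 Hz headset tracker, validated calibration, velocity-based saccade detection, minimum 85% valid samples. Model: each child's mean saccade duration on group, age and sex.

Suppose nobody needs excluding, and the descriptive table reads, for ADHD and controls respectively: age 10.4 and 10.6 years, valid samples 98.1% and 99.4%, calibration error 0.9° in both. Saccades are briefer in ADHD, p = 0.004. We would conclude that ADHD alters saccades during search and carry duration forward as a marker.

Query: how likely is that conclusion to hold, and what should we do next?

Age is closely matched and modelled, medication is absent, and calibration error is identical, so none of those is a likely explanation. Valid samples look excellent too, until I turn them around: 1.9% missing against 0.6% is about three times as much loss in the ADHD group. Your 85% threshold does nothing about that difference.

Could so little loss matter? At 90 Hz, samples are 11 ms apart, and a typical saccade spans only three to five. One dropped sample can truncate a saccade or split it in two, depending on the detector. Discarding interrupted events can also lower the mean, since longer saccades are more likely to contain a gap. If the loss is mostly a few long blinks, the bias should be small. If it is scattered, or concentrated during fast movements, an appreciable share of saccades could be affected. Averaging many events per child can make a small bias highly significant, so p = 0.004 doesn't distinguish it from physiology.

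Children with ADHD might also make smaller saccades, which are naturally briefer. That would still be a real difference in search, though, whereas tracking loss could produce your result with identical eye movements. I can't tell from the table that it did, but the risk is serious enough that I wouldn't yet bet on the conclusion holding.

Next, I'd copy the ADHD recordings' gap patterns into the control recordings, preserving gap lengths and their timing relative to movement as far as possible, until total loss matches. Then rerun the unchanged detector and model. If the controls' durations fall toward the ADHD values, the marker is probably reflecting data quality. Carry duration forward only if the group difference largely survives.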